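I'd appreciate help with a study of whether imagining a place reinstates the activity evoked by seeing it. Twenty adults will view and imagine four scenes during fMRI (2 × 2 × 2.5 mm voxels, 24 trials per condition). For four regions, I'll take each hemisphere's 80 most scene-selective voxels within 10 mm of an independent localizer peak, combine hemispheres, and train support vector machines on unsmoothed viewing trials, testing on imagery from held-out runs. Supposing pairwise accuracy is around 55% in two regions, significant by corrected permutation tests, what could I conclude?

You could conclude that, in those two regions, imagining a scene reinstates some of the scene-specific activity evoked by seeing it. The classifier learned only from viewing trials, so its success on imagery means that some features distinguishing the viewed scenes also distinguish the imagined ones, in the same direction.

An accuracy of 55% against a chance level of 50% is modest, but it is a reasonable size for this test. Imagery responses are weaker than visual ones, single trials are noisy, and the classifier has to transfer between tasks. Independent localization and held-out runs protect against circularity, and the corrected permutation tests show that the margin is unlikely to be chance. The figure does not measure what fraction of the perceptual pattern returns.

You might wonder whether 80 voxels per hemisphere loses signal or admits too much noise. Each voxel is 10 cubic millimetres, so a sphere of 10 mm radius holds roughly 420, and you are keeping about the most selective fifth. The combined 160 voxels cover 1.6 cubic centimetres, a sensible sample of a scene-selective region. For the cutoff to matter much, most of the information would have to lie in the weakly selective margins, or in so few voxels that the rest swamp it. Neither is likely, because neighbouring voxels carry overlapping information and a regularized classifier tolerates uninformative ones. Another count might shift accuracy slightly, but a suboptimal choice made independently of the test data cannot manufacture transfer. Keep the cutoff as planned.

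Report each region's accuracy with a confidence interval across the 20 participants and its corrected p value. Describe the other two regions as showing no detectable transfer, since ranking regions requires a direct comparison. For the two significant regions, you have evidence of partial reinstatement of perceptual activity during imagery of these scenes.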